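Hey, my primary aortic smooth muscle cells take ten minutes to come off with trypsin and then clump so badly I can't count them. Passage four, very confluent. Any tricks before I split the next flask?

Overconfluence is the likeliest problem. Dense smooth muscle cells lay down collagen-rich matrix that trypsin digests poorly, so they lift as a sheet and ball up. Splitting at 70 to 80% should largely fix this in future.

For the flask you have now, assuming a T75, rinse twice with calcium- and magnesium-free PBS, then leave it in PBS with 0.5 mM EDTA for three to five minutes. Replace that with 3 mL of freshly thawed, warm 0.25% trypsin-EDTA and check after two to three minutes at 37°C. Wait until most cells have rounded before tapping, since knocking them off early releases sheets. Pipette gently a few times, add 7 mL of medium with 10% serum or trypsin neutralizer, and spin at 200 g for five minutes. Flick the pellet loose and resuspend in just 1 mL with a P1000 before topping up, because clumps break up better in a small volume.

If they still clump, their appearance tells you what to try. Firm flakes mean matrix, so wash them and digest with about 1 mg/mL collagenase II in HBSS with calcium for 10 to 15 minutes at 37°C. Slimy strings mean DNA from damaged cells, so give the washed cells 50 to 100 µg/mL DNase I in buffer with calcium and magnesium for five to ten minutes. If viability is poor, try TrypLE or Accutase next time, as both are gentler over long incubations.

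Should you need a count regardless, pass the suspension through a 70 µm strainer and count and seed from what comes through. For routine maintenance, you can simply split 1:3 by volume and count at the next passage, since small clumps usually attach and spread. Passage four is also a good time to freeze a few vials, as these cells drift in phenotype with further passaging.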